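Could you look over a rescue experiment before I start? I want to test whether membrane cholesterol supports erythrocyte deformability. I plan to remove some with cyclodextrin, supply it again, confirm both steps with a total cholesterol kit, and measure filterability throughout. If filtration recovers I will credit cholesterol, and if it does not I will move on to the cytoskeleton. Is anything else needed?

Add a check of where the cholesterol ends up. Your kit can read normal in poorly filtering cells whose rim domains, small cholesterol-enriched regions, never re-formed.

Take fresh untreated, depleted and resupplied cells from each donor. Label them alive with the cholesterol reporter mCherry-D4 and collect confocal images under identical temperature and spreading conditions. Record domains per visible face and the proportion lying on the rim. Call the add-back complete only when both measures, along with content, are within your predefined untreated range. Until then, failed filtration is no reason to abandon cholesterol.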